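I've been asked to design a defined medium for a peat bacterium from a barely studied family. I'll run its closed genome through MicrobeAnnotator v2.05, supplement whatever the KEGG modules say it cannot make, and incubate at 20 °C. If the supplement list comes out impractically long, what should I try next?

Each "cannot make" may rest on one protein missing a fixed score. Unbending criteria lose real exceptions. In maize, demanding a fertility-restoring mutation in every fertile plant can eliminate the right gene, because some plants acquire different restorers. My exceptions would be divergent enzymes, leaving me supplying nutrients needlessly.

I could also omit something essential, because this version happens to accept any hit to a KOfam profile without a threshold. So I'll strip out those calls first. Then I'll search the unannotated proteins again, unfiltered, collecting hits with at least half the threshold bit score and e-values no greater than 1e-5. A protein gets an assignment only if all those hits name one ortholog. I'll redraft the medium from the recalculated modules.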